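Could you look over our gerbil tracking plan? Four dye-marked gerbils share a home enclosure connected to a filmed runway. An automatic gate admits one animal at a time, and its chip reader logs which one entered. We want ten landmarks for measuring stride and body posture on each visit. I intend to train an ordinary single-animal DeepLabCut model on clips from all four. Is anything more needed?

Your plan fits the recordings. Special handling becomes useful when a fixed group shares the image and piles together. Multi-animal tracking then loses points while sorting them into bodies, and giving every marked individual its own named parts in a single-animal project can recover more. Your gate leaves just one gerbil on the runway, so there is nothing to sort. Separate parts for each would only produce predictions for three absent animals.

1. Create the project with `multianimal=False` and one shared set of ten landmarks.
2. Label frames from all four gerbils, covering both travel directions and a range of speeds.
3. Hold out entire visits, and add training frames until accuracy on those visits levels off. Choose a distance tolerance small enough for stride measurement.
4. Remove intervals when the runway is empty, because the model outputs coordinates even then.
5. Take each visit's identity from the chip log.
6. Inspect abrupt jumps and unrealistic body lengths before calculating stride and posture.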